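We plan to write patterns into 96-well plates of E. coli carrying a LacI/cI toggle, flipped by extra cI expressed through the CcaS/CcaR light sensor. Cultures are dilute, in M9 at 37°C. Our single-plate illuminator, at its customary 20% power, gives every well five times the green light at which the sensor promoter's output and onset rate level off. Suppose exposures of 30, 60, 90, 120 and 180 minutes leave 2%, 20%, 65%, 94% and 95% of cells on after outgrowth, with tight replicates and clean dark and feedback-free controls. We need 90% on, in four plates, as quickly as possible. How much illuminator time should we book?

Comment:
Our shortest passing exposure is 120 minutes, which makes eight hours for four plates, so we should see whether anything can shrink that. The spare power is tempting, but we already supply five times the light at which both output and onset rate level off. Full power would make that twenty-five times and add heat without making cI any faster. The wait comes from building up cI and diluting out LacI, and two hours is about what a couple of divisions in M9 would take.

Could we give each plate a short pulse and let it finish in the dark? Our scores were taken after outgrowth, so they already include whatever lingering CcaS activity and leftover cI can accomplish, and 30 minutes still gave only 2%. Rotating four plates rapidly would average 1.25 times saturation on paper, but that only helps if the sensor stays active through every gap. We haven't measured that, and constant swapping would cool the cultures. Stacking the plates would spread light into wells meant to stay dark and force one pattern on all four.

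We could also try trimming the exposure. A straight line between 65% at 90 minutes and 94% at 120 crosses our target at about 116 minutes, and the bend in the curve might bring that nearer 110. We would save perhaps 15 to 40 minutes overall and lose our whole margin. Going the other way, 180 minutes costs four more hours for one percentage point. With tight replicates and clean controls, we have good reason to trust the 94%.

So we'll book eight hours plus a few minutes for changeovers, and run each plate for 120 minutes at 20% power. Because the last plate starts six hours after the first, we'll stagger the cultures so that each goes in at the density we tested. On that schedule, all four are very likely to clear 90%.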